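A cardiac physiologist would naturally expect ranolazine to shorten the action potential, since it blocks a sodium current that sustains it. In mouse heart cells it lengthens it, probably by affecting other currents, while the more selective eleclazine shortens it. A drug's side action can outweigh its advertised one.

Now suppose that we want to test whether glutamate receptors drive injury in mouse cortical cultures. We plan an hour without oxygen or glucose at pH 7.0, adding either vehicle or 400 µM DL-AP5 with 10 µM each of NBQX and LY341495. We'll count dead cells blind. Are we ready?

We too are trusting blockers to leave other contributors alone, and the count will sum everything they touch. Our receptors stand in for the sodium current. Our other current flows through the acid-sensing channel ASIC1a. Strengthen that, and death may rise, tempting us to acquit the receptors.

So we need two changes. L-AP5, like glutamate, directly potentiates ASIC1a at this pH, so replace the racemate with 50 µM D-AP5. But here selectivity won't finish the job. Even the corrected cocktail raises extracellular glutamate severalfold during deprivation and increases ASIC-dependent death. Measure that glutamate, and run both treatments in ASIC1a-knockout neurons alongside the wild type before you interpret failed protection.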